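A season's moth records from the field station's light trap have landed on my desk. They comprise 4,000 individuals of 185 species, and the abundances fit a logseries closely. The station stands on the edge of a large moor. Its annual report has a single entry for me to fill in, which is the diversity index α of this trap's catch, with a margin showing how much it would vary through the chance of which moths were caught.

In logseries data, many species are so rare that catching them is a matter of luck, and the expected species count grows only logarithmically with the catch. Fisher's variance for that count levels off near α ln 2. If I were projecting a species total for the moor from a tiny fraction of it, that variance would be several times too small, and I would have to allow for unseen species and parameter uncertainty.

But the entry asks only for α at this trap. I am projecting nothing, so the classical variance of α, which is a separate formula, does the job.

I solve s = α ln(1 + n/α) with s = 185 and n = 4,000, obtaining α ≈ 40. Then I calculate

Var(α) = α³{(n + α)² ln[(2n + α)/(n + α)] − αn}/(sn + sα − nα)².

This comes to about 2.1, for a standard error a little over 1.4. Multiplying by 1.96, I will enter α = 40 ± 3 and label it as sampling uncertainty for this trap and season.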